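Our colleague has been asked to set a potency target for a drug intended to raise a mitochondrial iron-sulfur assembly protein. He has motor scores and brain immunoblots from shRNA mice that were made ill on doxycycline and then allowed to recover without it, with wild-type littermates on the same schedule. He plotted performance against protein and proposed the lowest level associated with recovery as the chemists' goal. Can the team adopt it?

The target could be too low. Stopping doxycycline lets protein return, but it also removes an inhibitor of mitochondrial translation that may particularly burden deficient animals. His curve credits both benefits to the protein, although patients would receive only one. Wild-type littermates cannot correct for a vulnerability they lack.

He should rebuild the curve with doxycycline held constant. Package an shRNA-resistant cDNA in an AAV that reaches the affected neurons, and pilot doses up to near-normal expression, rejecting any that overload the heart. Randomize symptomatic mice, balanced for performance, to these doses or empty vector. Include a withdrawal arm for comparison. Follow motor scores for about twelve weeks, and measure protein in nervous tissue, heart and muscle at baseline, early on and at the end. Base the target on the level at which treated mice outperform those given empty vector.

A small protein gain might really suffice, and laboratories disagree about the drug's contribution. Before committing the chemists, test whether doxycycline worsens mice with a deficiency of independent origin.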